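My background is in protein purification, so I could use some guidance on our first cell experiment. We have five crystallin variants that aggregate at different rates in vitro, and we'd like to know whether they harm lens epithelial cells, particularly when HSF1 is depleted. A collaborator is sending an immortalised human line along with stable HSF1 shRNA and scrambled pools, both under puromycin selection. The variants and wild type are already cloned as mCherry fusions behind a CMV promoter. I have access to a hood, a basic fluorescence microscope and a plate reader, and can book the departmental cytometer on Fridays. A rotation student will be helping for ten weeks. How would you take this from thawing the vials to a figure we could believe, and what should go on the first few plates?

I'd use transient transfection with a flow cytometry readout, and devote the first plates to whether both pools tolerate transfection, since HSF1 depletion may sensitise them to the procedure itself or to overexpression of any protein.

Spend weeks one and two expanding, testing for mycoplasma and freezing stocks. Use your collaborator's medium, restore their puromycin dose after recovery, and confirm knockdown by blotting for HSF1 and for HSP70 six hours after an hour at 42°C.

In weeks three and four, seed about 50,000 cells per well in 24-well plates without puromycin. Give both pools no treatment, reagent alone, mCherry alone or wild-type crystallin, trying 125, 250 and 500 ng DNA. Choose a dose giving similar expression and little death in both.

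For weeks five to eight, add the five variants in triplicate. Seed Tuesday, transfect Wednesday, then photograph and harvest Friday, keeping the floaters. Add DAPI (propidium iodide overlaps mCherry) and counting beads, and include heat-killed cells to set gates. Record percentage death and live mCherry-positive cells per well, since dead cells can lose fluorescence. Try 72 hours if nothing happens.

Divide each construct's viable fraction, controls included, by that of the same pool's reagent-only wells (without the mCherry gate). If mCherry or wild-type crystallin harms only the depleted pool, dividing by it would hide that pool's sensitivity. Plot each variant beside mCherry and wild type in both pools, with one point per week and the raw control counts alongside. Use the last fortnight to blot soluble and pellet fractions for comparison with your aggregation rates, and confirm hits with an independent HSF1 siRNA.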